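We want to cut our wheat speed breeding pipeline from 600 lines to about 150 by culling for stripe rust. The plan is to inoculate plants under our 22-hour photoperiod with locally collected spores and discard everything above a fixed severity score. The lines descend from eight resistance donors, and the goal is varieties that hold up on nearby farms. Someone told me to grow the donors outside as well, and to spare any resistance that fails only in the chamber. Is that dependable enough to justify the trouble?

The outdoor comparison is worth doing. Sparing the disputed resistance is more of a reasonable bet.

Without the comparison, you cannot tell whether your cutoff removes resistance that works on farms. In wheat common bunt, several genes fail after long cold and greenhouse growth while passing in the field against the same spores. The checks behave and breeding line scores correlate well, so everything looks sound. That does not tell us how stripe rust will behave in your chamber, although adult plant rust resistance is easily missed if you score seedlings.

Here is how I would proceed.

1. Save seed of every line, so that culling can be reversed.

2. Choose the eight donors, single-gene testers for their genes where available, and a susceptible control.

3. Grow them for one season in your exact chamber regime and in a local field, with one inoculum batch and similar plant numbers. Replicate and randomize the plots, and note any natural rust, which may bring in different races.

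4. Fix the scoring stages and pass limits beforehand, and make sure the control becomes heavily diseased in both places.

5. Write down both verdicts for each entry. Do not settle for a correlation, because two sets of scores can rise together while particular entries fall on opposite sides of the cutoff.

6. Where the verdicts match, cull indoors for that resistance.

7. Where a source fails only in the chamber, hold its descendants, favor those that also carry another effective gene, and test it outdoors for a second season.

Two local passes would be encouraging, but they cannot promise performance in other districts or against future races, which is why I would keep the genes combined. Make this round's cuts in the families whose donors give matching verdicts, and carry the disputed families forward even if that leaves more than 150 lines.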